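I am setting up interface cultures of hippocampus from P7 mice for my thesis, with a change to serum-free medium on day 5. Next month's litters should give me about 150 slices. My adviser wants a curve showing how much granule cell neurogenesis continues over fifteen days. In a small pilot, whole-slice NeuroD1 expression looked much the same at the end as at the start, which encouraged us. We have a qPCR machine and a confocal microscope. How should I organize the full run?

Build the curve on DCX, with Hes5 as a second target for the Notch signaling that maintains stem cells. Your pilot cannot show that neurogenesis lasted. Although NeuroD1 is stage-specific in the animal, its whole-slice mRNA can remain near the starting value for fifteen days in cultures that lose about nine tenths of their granule cell production within a week. Maturing neurons may fail to turn it off, but that idea is untested.

1. Freeze your baseline slices straight after cutting. Much of the decline is over by day 3, so allowing a recovery week would hide it.

2. Collect again on days 1, 3, 7 and 15. Put four to six slices in each sample, and prepare several independent pools per day.

3. For each target, subtract the reference gene's Ct from the target's Ct to get ΔCt. Plot percentage of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt).

4. Anticipate about half the starting DCX on day 3, and slightly less for Hes5, with both eventually at 20–30%. Label the axis as expression, since actual production falls further. These expectations rest on little evidence, which makes the next step necessary.

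5. Give one set of sister slices BrdU for 48 hours from day 0, and another for 48 hours from day 7. Culture each for 14 more days, then count BrdU/Prox1 double-positive cells per dentate area. Drop any transcript that stays level while the counts fall.

6. Examine fresh age-matched hippocampus to account for normal development, and stain for activated caspase-3 to look for progenitor death.

If your thesis later involves drugs, validate the markers again under each one. Anti-inflammatory compounds can pull DCX and other readouts apart, so any claim of rescue needs counts of newborn cells.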